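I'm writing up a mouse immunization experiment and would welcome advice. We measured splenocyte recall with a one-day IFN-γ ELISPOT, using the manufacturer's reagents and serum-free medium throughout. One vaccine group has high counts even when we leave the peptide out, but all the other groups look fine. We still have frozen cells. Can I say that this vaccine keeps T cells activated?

Compare two media before making that claim. Proprietary formulations can stimulate cells from just one vaccine group, so your other groups offer no guarantee. Thaw cells from all groups and test each mouse in both the manufacturer's medium and base RPMI lacking serum, albumin or substitutes. Incubate for at most 24 hours with no, irrelevant and matching peptide. If RPMI alone loses the background while keeping the peptide response, report a medium effect and use RPMI for everyone. Evidence for this effect is sparse, so report only the counts until you have checked.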